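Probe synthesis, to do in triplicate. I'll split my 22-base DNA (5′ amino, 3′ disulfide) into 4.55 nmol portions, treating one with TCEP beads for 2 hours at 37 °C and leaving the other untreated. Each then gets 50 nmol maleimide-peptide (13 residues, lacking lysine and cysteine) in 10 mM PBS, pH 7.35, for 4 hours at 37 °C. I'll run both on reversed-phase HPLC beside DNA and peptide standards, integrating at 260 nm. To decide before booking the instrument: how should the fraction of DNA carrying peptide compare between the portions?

The comparison turns on which nucleophiles each portion offers. TCEP cleaves the 3′ disulfide to a thiol, which adds to maleimide within minutes at pH 7.35. The untreated disulfide cannot do this, leaving the 5′ amine as the only plausible attachment site.

That amine deserves a check, given an elevenfold excess of maleimide and four warm hours. An alkylamine with a pKa near 10.5 is only about 0.1% unprotonated at this pH, and reacts roughly a thousandfold or more slowly than a thiol. Assuming a volume near 100 μL, maleimide starts at 0.5 mM and declines through hydrolysis. A rough apparent rate constant of 0.001 to 0.01 per molar per second then gives about 1 to 7% amine modification. Bringing the two portions close together would require at least tenfold more reaction, which is unlikely without a much higher concentration or pH. Most amino groups should therefore remain available.

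The reduced portion could also fall short through reoxidation or consumption of maleimide. However, cleavage releases only one equivalent of small thiol, leaving ample reagent, and removing the beads removes the TCEP that would otherwise compete. Prompt addition of peptide lets conjugation outrun disulfide formation.

The TCEP-treated portion should therefore show a much larger conjugated fraction, probably most of the DNA, while the untreated portion should show none to a few percent. The conjugate will most likely appear as a new peak eluting after free DNA. The fraction is its area divided by the total area of DNA-containing peaks at 260 nm, where the peptide contributes little. Reduction itself shifts retention, so a reduced, peptide-free DNA standard will help with assignment. The run is worth booking as planned.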